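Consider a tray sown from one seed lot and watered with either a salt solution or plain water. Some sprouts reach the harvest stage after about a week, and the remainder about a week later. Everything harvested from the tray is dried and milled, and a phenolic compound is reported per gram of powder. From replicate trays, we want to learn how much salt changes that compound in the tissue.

Let the early sprouts have concentration E and the late ones L, with the late group supplying a fraction w of the dry mass. Amounts add, so the powder contains

C = (1 − w)E + wL.

Equal appearance does not guarantee E = L. Their gap can exceed the effect of salt. Writing 0 for control and 1 for salt, subtraction gives

C₁ − C₀ = (1 − w₀)(E₁ − E₀) + w₀(L₁ − L₀) + (w₁ − w₀)(L₁ − E₁).

The first two terms are responses within cohorts, which may be unequal or opposed. The third arises when salt shifts the mixture. For illustration, if L = 3E and w moves from 0.25 to 0.50, C rises by a third with neither cohort changing.

One pooled measurement cannot resolve these terms. We must therefore harvest, dry, weigh and assay each tray's cohorts apart. Fit treatment, cohort and their interaction, with a random tray effect for the pairing, then report contrasts within cohorts alongside w.

The algebra is exact, but evidence for large gaps is sparse. If a pilot finds E close to L under every treatment, splitting is unnecessary.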